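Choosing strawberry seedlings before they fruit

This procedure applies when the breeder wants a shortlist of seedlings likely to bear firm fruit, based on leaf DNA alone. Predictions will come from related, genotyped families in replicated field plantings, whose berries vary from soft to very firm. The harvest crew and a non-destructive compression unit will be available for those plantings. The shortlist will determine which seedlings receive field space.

1. Train the crew to score skin strength and flesh firmness on separate nine-point scales. The shortlist depends on the training phenotype, and compression readings can carry less genetic signal despite correlating with these scores.
2. Sample three ripe primary or secondary berries per plant, where available, across five replicate plantings. Replication steadies the means.
3. Compress and then score the same berries on picking day, so that handling cannot affect the readings.
4. Record date and assessor, and test them with block by likelihood ratio in mixed models, because even trained people differ on skin. Keep adjusted means, weighted by replication.
5. Compare the methods locally, since their ranking isn't established for every population or unit. Calculate H² = Vg/(Vg + Ve/r) from genotypic variance, residual variance and replicate number. Correlate predictions with held-out means over 100 random 80:20 splits.
6. Review replication and firmness range if both methods are weak. Otherwise, shortlist on predicted skin and flesh scores, unless compression equals them on both measures.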